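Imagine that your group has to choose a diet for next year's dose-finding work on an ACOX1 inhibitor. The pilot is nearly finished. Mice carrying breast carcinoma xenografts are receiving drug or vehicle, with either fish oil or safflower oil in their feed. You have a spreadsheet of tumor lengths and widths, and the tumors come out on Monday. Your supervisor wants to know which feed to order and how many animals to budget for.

Most of you would calculate volumes, pick the diet with the bigger drug effect and put that effect into a power calculator. But both decisions would then depend on volume tracking living cancer. On fish oil, blocking ACOX1 can deplete the cancer cells and leave a lump just as large, apparently filled out by fluid, dead tissue and maybe stroma. You could reject the very diet on which the drug works. We have little evidence on how large this bias is, so you must measure it in your own tumors.

Write down today that viable cancer burden will decide the matter, with size and weight secondary. On Monday, collect all arms after equal time on treatment. Photograph each tumor and weigh it. Halve it, drain it the same way every time, and reweigh it. The difference is fluid.

Fix and paraffin-embed complete cross-sections gently, and take three or more evenly spaced levels. Stain for pan-keratin, vimentin and nuclei, with neighboring H&E slides to locate necrosis.

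Now comes the part I most want you to remember. Scan the whole section. If you hunt for attractive fields, you throw away the response. Working blind with fixed thresholds, score keratin-positive cells only where nuclei are intact and the tissue is not necrotic, because debris holds keratin too. Leave out skin, and tally vimentin-positive, keratin-negative stroma separately.

Divide viable cancer area by all tissue area, counting necrosis and stroma but leaving out tears and emptied cavities. Multiply by drained weight for one burden per mouse, and report both ingredients. Check the software against hand annotations in each arm, log torn tissue by group, and ask whether composition explains any disagreement with size.

Finally, compare drug with vehicle on each diet and test the interaction on log burden. Choose the feed from those estimates, and budget animals from the variability in log burden, allowing for a pilot's uncertainty.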